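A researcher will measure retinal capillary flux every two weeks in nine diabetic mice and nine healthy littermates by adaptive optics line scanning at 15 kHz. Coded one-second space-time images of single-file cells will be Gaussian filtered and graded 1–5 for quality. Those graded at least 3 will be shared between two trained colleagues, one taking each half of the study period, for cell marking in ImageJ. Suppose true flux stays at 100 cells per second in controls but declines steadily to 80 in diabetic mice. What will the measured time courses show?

The readout is a count of cell profiles crossing a scan line. At 100 cells per second and 15 kHz, there are about 150 lines per passing cell, so neighbouring cells are well sampled and modest Gaussian smoothing should not merge them. A one-second record also spans several mouse heartbeats, averaging out most pulsation. The expected contrast is about 100 marks against 80.

The main alternative source of a time trend is the change of counter halfway through. If diabetes had no effect and the second colleague marked fewer ambiguous cells, both groups would step down together at the handover. That differs from a steady decline confined to diabetic mice. To rival the real effect, the colleagues would need to disagree by around one cell in five. For trained people marking single-file cells in acceptable images, a rough expectation is a few per cent. Each also counts both groups from coded images, so a proportional bias cancels in the diabetic-to-control ratio at each visit. Having both mark a shared subset would measure any offset.

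Image quality could also deteriorate in diabetic eyes, for example through lens clouding. However, blur reduces contrast before it changes the number of countable cells, and the quality threshold removes the worst records. The likely cost is fewer usable images. A substantial bias would require many missed cells in accepted images, or rejection strongly tied to flux, and nothing given suggests either.

The measured time courses should therefore follow the true ones. Controls will stay near 100 cells per second, while diabetic mice decline steadily to about 80, with scatter from differences between capillaries and visits. A small step shared by both groups may appear at the handover, but it should neither create nor conceal the roughly 20% divergence.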